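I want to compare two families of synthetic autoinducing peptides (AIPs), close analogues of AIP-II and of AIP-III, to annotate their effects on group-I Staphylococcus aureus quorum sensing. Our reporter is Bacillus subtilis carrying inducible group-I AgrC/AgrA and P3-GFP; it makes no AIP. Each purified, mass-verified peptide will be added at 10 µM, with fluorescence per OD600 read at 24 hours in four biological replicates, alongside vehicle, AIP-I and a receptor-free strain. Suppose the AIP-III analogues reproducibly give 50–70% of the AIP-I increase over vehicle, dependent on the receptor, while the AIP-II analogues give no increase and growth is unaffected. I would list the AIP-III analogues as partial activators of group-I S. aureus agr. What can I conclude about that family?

The proposed result would withstand several obvious objections. Receptor dependence excludes peptide fluorescence and AgrC-independent promoter activation, unaffected growth argues against an OD600 artefact, and a host that makes no AIP cannot amplify the signal by autoinduction. The inactive AIP-II analogues also make a generic response to cyclic peptides unlikely. The AIP-III preparations would therefore be stimulating AgrC-I in this reporter.

The annotation, however, concerns agr in S. aureus, where native AIP-III is a cross-inhibitor of group I. Close analogues could have acquired agonism, but a whole family reversing its parent's behaviour raises the question of whether the reporter is responsible.

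There is a plausible way for that to happen. How strongly a ligand appears to activate depends on the cell as well as the receptor. Induced AgrC and AgrA may be present at non-native levels, and AgrC sits in a foreign membrane that could shift its balance towards the active state. A peptide that barely stimulates the receptor could then produce substantial GFP, particularly at 10 µM over 24 hours, while the AIP-I reference may have reached a ceiling. In S. aureus, the same peptide would compete with endogenous AIP-I, and replacing a strong agonist with a very weak one would inhibit quorum sensing. Thus 50–70% need not measure intrinsic efficacy, and even the direction of the effect could differ.

None of the controls excludes this, since such a response would be both reproducible and receptor-dependent. Moreover, without AIP-I in the same well, competitive inhibition is invisible, so the silent AIP-II analogues could also be inhibitors.

The supported conclusion is that the AIP-III analogues activate AgrC-I signalling in this B. subtilis reporter at 10 µM. I would withhold the label of partial activators of S. aureus agr until both families have been titrated in a group-I S. aureus reporter with native AgrC/AgrA and no AIP production, alone and against added AIP-I, and let that result determine the annotation.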